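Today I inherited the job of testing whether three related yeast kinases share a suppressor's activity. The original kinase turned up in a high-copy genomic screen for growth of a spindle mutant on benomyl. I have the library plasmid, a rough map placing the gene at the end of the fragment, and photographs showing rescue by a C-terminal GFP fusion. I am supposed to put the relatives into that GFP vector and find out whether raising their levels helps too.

The family comparison assumes that the normal kinase suppresses, and I cannot find a plate showing that. If the fragment ends inside the gene, the library protein finishes in vector sequence. The GFP fusion also has an unnatural end. They might agree simply because disturbing that end produces the activity, in which case I would be comparing how four kinases respond to tagging.

I will sequence both boundaries of the insert, look for the native start and stop, and translate any continuation into the vector. The deciding construct is the whole kinase gene from wild-type DNA, untagged, with its own promoter and 3′ UTR in the library vector. It goes on the same benomyl plates as the original plasmid, the fusion and empty vector, since the medium can affect suppression.

If it matches the original, I will test the relatives untagged as well. If it fails, I will keep the candidate and compare a rebuilt library allele with the full-length kinase bearing an unrelated tail, using identical flanking sequences. Rescue by both would implicate the altered terminus and change our question about the relatives.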